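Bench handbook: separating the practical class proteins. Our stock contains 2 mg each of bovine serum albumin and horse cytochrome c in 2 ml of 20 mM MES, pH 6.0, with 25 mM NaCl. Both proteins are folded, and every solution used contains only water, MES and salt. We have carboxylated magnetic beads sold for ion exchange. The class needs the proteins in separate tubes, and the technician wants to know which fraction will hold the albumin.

Expect albumin in the supernatant, as its charge suggests. Charge and native solubility become poor guides when ethanol drives denatured protein onto carboxylate beads, as in SP3 cleanup. There, even albumin in SDS at pH 6.0 is captured at roughly 90% or better. Here the proteins are folded and never meet an organic solvent, so ordinary cation exchange applies.

1. Compare each isoelectric point with the buffer pH. Albumin, at about 5, is negative at pH 6.0 and should largely avoid the negative beads. Cytochrome c, at about 10, is positive and should bind.
2. Take enough beads for at least 2 mg of protein, using the supplier's stated capacity. Overloading would leave cytochrome c in the albumin fraction.
3. Rinse the beads three times in 20 mM MES, pH 6.0, with 25 mM NaCl. Leftover storage solution could change the pH or salt concentration.
4. Save a little stock for comparison, then mix the rest gently with the beads for ten minutes. Keeping them suspended gives the protein access to their whole surface.
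5. Place the tube on the magnet until the beads have collected, and transfer the liquid to a clean tube. This is the albumin fraction.
6. Wash twice with the starting buffer to remove albumin trapped between the beads. Keep the washes until both proteins are accounted for.
7. Elute with 20 mM MES, pH 6.0, containing 0.5 M NaCl. Salt weakens the electrostatic attraction, so the red cytochrome c should return to solution.
8. Run equal proportions of stock, supernatant, washes and eluate on a gel, since albumin cannot be followed by colour. Look for albumin near 66 kDa and cytochrome c near 12 kDa.

If the first supernatant remains red, check the bead capacity and salt concentration before repeating the separation.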